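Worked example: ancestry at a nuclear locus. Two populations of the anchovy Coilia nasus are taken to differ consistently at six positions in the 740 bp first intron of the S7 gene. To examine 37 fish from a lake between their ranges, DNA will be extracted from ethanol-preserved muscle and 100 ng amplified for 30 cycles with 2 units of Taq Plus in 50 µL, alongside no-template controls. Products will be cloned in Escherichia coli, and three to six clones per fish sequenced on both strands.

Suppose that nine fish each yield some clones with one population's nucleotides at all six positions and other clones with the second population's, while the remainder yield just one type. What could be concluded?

The natural reading is that the nine fish are heterozygotes, each carrying one allele characteristic of each population.

Could the polymerase have created the second type? Each clone descends from a single PCR molecule, so copying errors are preserved, and sequencing both strands will not remove them. As a rough estimate, 30 cycles might leave up to one or two errors in a 740 bp clone. These are scattered along the sequence, however. The chance of a particular position changing to a particular base is roughly one in a thousand or less, and converting one type into the other requires six such changes in the same molecule. That is vanishingly unlikely once, let alone in nine fish. Copying errors will appear as occasional differences unique to single clones and will not disturb the six-position pattern.

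The remaining 28 fish are apparently homozygous, although a few heterozygotes could be among them. If both alleles clone equally well, the chance of sampling only one is 25% with three clones and about 3% with six. Nine is therefore a minimum.

The heterozygote reading holds. At least 9 of the 37 fish, about 24%, carry both populations' alleles. Given that the differences are consistent between the source populations, this indicates mixed ancestry from interbreeding, with further loci needed to say whether these fish are first-generation hybrids or later descendants.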